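When a stain disappears, what has gone? Cells made senescent by chemotherapy stain for a lysosomal enzyme. Give them a day of bafilomycin, and a week later they barely stain, though they otherwise still look senescent. The drug has probably disrupted the enzyme.

Or take leukaemia cells maturing into granulocytes. Block lipid attachment to proteins, and their surface markers fail to appear, probably because delivery stalls. Yet the maturation genes switch on. Both drugs alter the evidence by which we judge the cell.

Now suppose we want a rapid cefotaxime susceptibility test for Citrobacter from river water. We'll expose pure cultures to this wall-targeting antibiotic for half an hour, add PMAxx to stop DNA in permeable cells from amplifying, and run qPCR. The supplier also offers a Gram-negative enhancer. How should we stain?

Our evidence, in place of an enzyme or a delivered marker, is dye crossing the envelope. Let it into stressed survivors, and we'll call resistant bacteria susceptible. In E. coli, ampicillin with the enhancer can do just that, possibly through sublethal wall damage. Tetracycline, however, needs the enhancer. For Citrobacter and cefotaxime, we have only a suspicion.

Live and heat-killed controls can't settle it, because they never see antibiotic. So take known resistant and susceptible Citrobacter, with and without drug, and try no dye, dye alone and dye plus enhancer. Accept a condition only if exposed resistant cells amplify like live ones while susceptible cells lose signal. Confirm by broth microdilution, and choose afresh for every drug.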